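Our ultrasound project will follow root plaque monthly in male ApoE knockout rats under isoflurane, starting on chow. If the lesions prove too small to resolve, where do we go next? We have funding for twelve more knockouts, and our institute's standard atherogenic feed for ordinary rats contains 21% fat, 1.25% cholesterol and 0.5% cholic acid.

Escalating would increase the supply of a substance whose exit is already partly blocked. In that circumstance levels can soar on a ration that normal animals handle easily. With ApoE missing, the substance is circulating lipid, and your twelve rats might never reach their first monthly scan.

Your standard feed can kill every knockout within two weeks, with little warning, although ordinary rats eat it for months. Overload probably underlies the lung edema that appears to kill them. Experience elsewhere is mixed, so verify tolerance locally.

Try a cholate-free Western diet in three knockouts for four weeks or more, leaving nine on chow. Watch breathing morning and evening, euthanizing if it becomes labored. Measure lipids at baseline, day five and weekly, and stop if they keep surging. Necropsy any casualty promptly, and reject the diet if you find edema or fat emboli.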